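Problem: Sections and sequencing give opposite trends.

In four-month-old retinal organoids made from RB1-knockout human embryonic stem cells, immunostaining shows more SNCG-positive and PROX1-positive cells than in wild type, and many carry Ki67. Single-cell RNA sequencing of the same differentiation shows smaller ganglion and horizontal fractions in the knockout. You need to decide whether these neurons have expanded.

Most people first blame cell loss during dissociation and add another neuronal antibody to confirm the staining. That can repeat the error, because proliferating cone precursors in these organoids express several ganglion and horizontal markers.

Remove doublets from the sequencing data, define clusters by many genes, and check the dividing cone cluster for SNCG and PROX1. Then make the essential correction by staining fresh sections for nuclei, Ki67, one neuronal marker and a cone marker, all on the same slide. RXRγ is suitable unless it marks wild-type ganglion cells, in which case try CRX or OTX2 and verify that the tumor cells are positive.

Score individual cells in z-stacks, setting aside those with both identity markers as cone-like. Recalculate neuron numbers per organoid and Ki67 fractions from the cone-negative cells alone. If the excess disappears, cone-like cells account for it. If dividing cells persist, test for progenitors with VSX2.

The correction has no established error rate, so report the proportion excluded for each antibody and genotype. Any remaining neuron deficit could reflect either failed differentiation or earlier death.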